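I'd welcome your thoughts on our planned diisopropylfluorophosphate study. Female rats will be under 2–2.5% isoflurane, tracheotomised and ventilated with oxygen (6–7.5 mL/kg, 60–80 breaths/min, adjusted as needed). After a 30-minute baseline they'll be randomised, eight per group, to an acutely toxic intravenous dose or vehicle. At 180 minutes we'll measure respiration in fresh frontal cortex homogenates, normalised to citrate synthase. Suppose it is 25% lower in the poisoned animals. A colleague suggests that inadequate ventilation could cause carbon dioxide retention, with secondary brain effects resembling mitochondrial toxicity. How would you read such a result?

The colleague's concern has a real basis, because cholinesterase inhibition weakens respiratory muscles, depresses respiratory drive and causes bronchoconstriction and secretions. Mechanical ventilation bypasses the first two, however. The stated settings deliver roughly 360–600 mL/kg/min, a reasonable range for an anaesthetised rat, and can be adjusted if airway resistance rises. Ventilation with oxygen also makes hypoxaemia much less likely.

For carbon dioxide to explain the result, retention would have to be marked, persist despite adjustment and leave damage that survives tissue preparation. Homogenate respiration is measured in buffer at fixed pH with ample oxygen and substrate, so the immediate, reversible effects of hypercapnic acidosis largely disappear. Moderate retention is an unlikely source of a lasting 25% deficit. Blood gases or capnography, as used to guide the ventilator, would document this.

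A separate question is whether the compound acts on mitochondria itself. Poisoning can also injure the cortex through seizures or reduced perfusion. Isoflurane at this concentration should strongly suppress seizures, but ventilation does not prevent bradycardia or hypotension. A fall in pressure would need to be substantial and sustained to damage mitochondria, which an arterial pressure record would reveal. Such effects would still be consequences of poisoning, although they would change the proposed mechanism. Isoflurane and oxygen exposure are shared with the vehicle group and would not by themselves create a difference.

The result is best read as a real, poisoning-induced reduction in cortical respiratory capacity per unit of mitochondrial content, provided citrate synthase activity itself is similar between groups. Carbon dioxide retention is an unlikely explanation, and the design can stand. Reporting arterial carbon dioxide, pH, oxygenation and pressure would answer the colleague. A claim of direct mitochondrial toxicity would need separate evidence, such as an effect on naive cortical homogenate exposed in vitro.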